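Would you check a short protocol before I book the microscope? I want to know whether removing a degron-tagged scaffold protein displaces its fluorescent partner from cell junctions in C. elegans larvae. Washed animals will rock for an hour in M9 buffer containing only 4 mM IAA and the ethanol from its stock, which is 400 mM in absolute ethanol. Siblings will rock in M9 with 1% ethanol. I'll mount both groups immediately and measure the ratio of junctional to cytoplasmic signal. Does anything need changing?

Your ratios will reflect the larvae's shared upbringing plus one hour in tubes that differ only in IAA. That makes this a fair comparison.

Food becomes a concern when worms live on OP50 grown on auxin plates. At about 4 mM, ethanol-dissolved IAA gives poorer lawns than the water-dissolved potassium salt of naphthaleneacetic acid, so underfeeding could pass for depletion. Your tubes contain no lawn, and both groups spend the same hour without food.

Split one washed population between the tubes. Add 10 µL of stock per milliliter of final volume to one, and the same volume of ethanol to the other. Your control is correctly matched, since 100% × 4/400 is 1%. Stagger the starts so that each group soaks equally long before imaging. Confirm that the scaffold is depleted by then, and treat larvae with an untagged scaffold in parallel to show that any displacement requires the degron.

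Book the microscope and run the IAA soak as you designed it.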